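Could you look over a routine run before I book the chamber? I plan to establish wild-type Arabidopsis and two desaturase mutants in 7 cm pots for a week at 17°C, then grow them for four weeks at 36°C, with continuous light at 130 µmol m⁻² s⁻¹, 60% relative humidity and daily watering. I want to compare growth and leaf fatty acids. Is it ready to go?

You are raising the temperature a long way while leaving relative humidity at an ordinary setting. That percentage is a fraction of saturation, which climbs steeply with warming, so the same reading means much more drying air. Anything with a wet surface then tends to lose water faster.

At 60%, the vapor pressure deficit is 1.1 kPa at 22°C but 2.4 kPa at 36°C. Your seedlings will probably lose water faster than their roots can deliver it, even from wet soil. Expect stalled or possibly dead plants, little leaf to analyse, and genotypes that look less heat tolerant than they are.

So change one thing before you book. For weeks of growth above about 32°C, potted Arabidopsis needs at least 80% humidity, and you shouldn't count on watering and transpiration instead. In humid air it can grow vegetatively for about a month at 36°C. Put a logger at plant height and confirm 80% with the chamber hot. If it falls short, add a humidifier or vented covers and recheck the temperature. The threshold rests on limited experience, so pilot a tray of wild type, and then hold that humidity for all four weeks.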